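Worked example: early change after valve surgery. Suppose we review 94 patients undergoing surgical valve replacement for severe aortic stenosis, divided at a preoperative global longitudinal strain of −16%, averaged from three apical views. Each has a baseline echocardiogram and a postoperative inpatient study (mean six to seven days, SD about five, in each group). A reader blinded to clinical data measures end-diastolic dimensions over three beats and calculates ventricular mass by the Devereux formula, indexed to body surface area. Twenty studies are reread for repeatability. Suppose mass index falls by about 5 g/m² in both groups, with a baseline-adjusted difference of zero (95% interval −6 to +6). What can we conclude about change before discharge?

Let's first ask whether one group had longer to remodel. Both were scanned at six to seven days, with similar spread. Even if we treat the whole fall as real, it runs at roughly 0.8 g/m² per day, so a one-day imbalance contributes under 1 g/m². Hiding a difference of 6 would take about a week's imbalance. Timing adds some scatter but little bias.

Now we ask what else separates the two scans. Surgery changes filling, fluid balance and septal motion, and Devereux converts cubed dimensions into mass. With an illustrative 48 mm cavity and 13 mm walls, a 1 mm smaller cavity without measured wall thickening removes roughly 4 g/m². That is nearly the whole fall, and rereading the same images would not expose it. We therefore can't equate this small change with lost muscle.

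Would that error cancel between groups? The shared part should, since both have the same operation, reader and formula, and we have adjusted for baseline mass. Ventricles with poorer strain might respond differently to loading, but concealing a substantial difference would require a similarly sized error in the opposite direction. Nothing here points to one.

We conclude that calculated mass index fell by about 5 g/m² in both groups, with no detectable difference by preoperative strain before discharge. Differences up to about 6 g/m² either way remain compatible with the data. That comparison stands, although it neither establishes true regression of hypertrophy within a week nor predicts remodelling over the following months.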